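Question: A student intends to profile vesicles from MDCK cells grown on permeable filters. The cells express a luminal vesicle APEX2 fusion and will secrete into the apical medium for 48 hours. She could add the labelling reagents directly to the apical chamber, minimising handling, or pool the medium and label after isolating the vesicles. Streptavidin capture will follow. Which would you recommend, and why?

Model answer: The options differ in how crowded the targets are when the chemistry takes place. Particles suspended thinly over cells can fail to pick up detectable label even though the reagents are able to enter them. The probable explanation is dilution, but cells and medium might also use up the oxidant or intercept the reactive intermediates.

Here the particles are the apical vesicles. By analogy with HEK293 cultures, direct addition may label the epithelium and miss them, so that genuine cargo is scored as absent. This remains a suspicion for MDCK cells, and no minimum vesicle concentration is known that would make a small chamber safe.

She should take the second route and label an intact pellet. The pooled medium is cleared, concentrated about tenfold and precipitated with polymer. The pellet receives 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, with gentle solution changes, before quenching and lysis. To settle the choice, she should blot equal protein from both routes, confirm the fusion in each, and look for a smear exceeding that of a pellet without peroxide.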